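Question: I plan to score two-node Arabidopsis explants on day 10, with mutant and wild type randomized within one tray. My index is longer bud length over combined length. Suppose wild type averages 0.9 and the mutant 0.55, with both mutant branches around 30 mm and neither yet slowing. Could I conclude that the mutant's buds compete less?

Best answer: Uneven lighting is the usual objection, but randomizing within the tray keeps it from favoring a genotype.

A single late score also raises the possibility that an early gap has closed unseen. In some Arabidopsis lines, the dominant branch stops, its suppressed neighbor starts, and the two finish nearly equal despite strong inhibition. That route to a low index requires the first branch to give up growing while the second makes up the distance.

In the result you describe, neither branch has slowed. Both are substantial and are elongating side by side, so the second cannot owe its growth to the first one's arrest.

So yes, that result would support weaker competition in the mutant. Compare the day 10 indices as planned, using explants with at least one active bud, and report the percentage of active explants alongside.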